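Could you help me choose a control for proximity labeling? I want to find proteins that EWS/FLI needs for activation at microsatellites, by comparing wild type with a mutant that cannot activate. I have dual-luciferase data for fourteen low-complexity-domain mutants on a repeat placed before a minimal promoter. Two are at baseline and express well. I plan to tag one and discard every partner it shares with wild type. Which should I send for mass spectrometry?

Send neither yet. A mutant can look dead on an isolated repeat, match wild type on the native promoter, and retain partial endogenous activity. Subtracting its partners could discard the very proteins you want. Your wild-type control gives no warning, because it works in both contexts.

1. Clone about 1.6 kb of the NR0B1 promoter, including its microsatellite and transcription start site, into a promoterless firefly vector. This is the essential addition.

2. Pair it with the same repeat allele alone before a basal promoter. As a precaution, make repeat-free versions of both.

3. Run all fourteen mutants on both designs, with wild type, empty vector and an EWS-domain deletion, at comparable protein levels.

4. Calculate F as firefly/Renilla divided by that ratio with empty expression vector. Relative activity is (F_mutant − 1)/(F_wild-type − 1). Keep the reporters separate, and set each inactive range from replicate variation in the deletion control.

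5. Label mutants active if they work on both, context-dependent if they work on one, and inactive in these assays if they fail on both. Credit the microsatellite only where removing it reduces induction.

6. Deplete endogenous EWS/FLI in Ewing sarcoma cells and rescue with representatives of each class, including your intended control. Use RNA sequencing to compare the fraction of targets rescued, and the size and direction of changes, against wild-type rescue, which is itself incomplete. The native reporter can overstate activity, and a few genes can mislead. Any claim about transformation needs its own assay.

Choose a mutant that fails on both reporters and in rescue. If none does, use the domain deletion, accepting that it will lose unrelated partners too.

The discrepancy is documented for only one mutant at one promoter, with support from one cell line. Your paired measurements will show whether it affects your candidates.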